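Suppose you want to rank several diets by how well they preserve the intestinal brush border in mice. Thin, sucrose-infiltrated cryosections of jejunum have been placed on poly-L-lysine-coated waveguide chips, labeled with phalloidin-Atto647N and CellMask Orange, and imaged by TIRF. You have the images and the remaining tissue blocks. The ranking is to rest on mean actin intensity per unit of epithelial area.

Cut fresh sections and measure actin on chips that never receive CellMask. On waveguides, pairing that dye with phalloidin leaves dense bright spots that phalloidin alone does not. They lie where excitation is strongest, so averaging the existing images could inflate intensities and distort the ranking. Changing to Atto565 will not help, because it is affected too.

Wash out the sucrose-methylcellulose thoroughly, apply phalloidin at about 1:100 in PBS for 15 minutes, and rinse twice for 5 minutes. Confirm that the signal follows the brush border and that nearby bare waveguide is free of spots. Take both intensity and area from this section.

For membrane architecture, stain the neighboring section on its own chip with CellMask at 1:2,000. This dye also binds the chip, so illuminate through the waveguide until the off-tissue background plateaus before recording.

The original images still show interpretable brush borders once scattered spots are excluded as probable co-staining artifacts. Evidence for the artifact is limited and qualitative, so check it by imaging phalloidin with and without CellMask at identical settings.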